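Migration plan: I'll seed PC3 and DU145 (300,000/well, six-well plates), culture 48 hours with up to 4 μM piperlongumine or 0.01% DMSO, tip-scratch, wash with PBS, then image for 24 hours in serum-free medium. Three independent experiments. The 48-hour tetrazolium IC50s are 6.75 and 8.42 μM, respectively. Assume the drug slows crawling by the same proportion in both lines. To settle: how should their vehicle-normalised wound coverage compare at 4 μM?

Wound coverage depends on how many cells reach the scratch edge, how fast they crawl and how much area they spread over. Equal proportional slowing gives equal normalised coverage unless another of these steps differs substantially between the lines.

The first loss occurs during pretreatment, when cells may die or stop dividing. For dose-response slopes between one and two, the IC50s imply roughly 63–74% of vehicle tetrazolium signal in PC3 and 68–82% in DU145 at 4 μM. These are rough guides, since tetrazolium also reflects metabolism and potency depends on seeding density. Both treated layers will probably be thinner, which can reduce closure independently of crawling speed. However, the estimated gap between the lines is only five to eight percentage points.

The PBS wash then removes detached cells and free drug, leaving attached survivors. Some may be senescent or may die later, but to separate the lines widely, those fates would have to be much commoner in one. IC50s only 1.25-fold apart give little reason to expect that. Serum-free medium also limits division during imaging, reducing its contribution to closure.

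Finally, covered area is divided by each line's own vehicle value, which cancels baseline speed. This fails if a vehicle wound closes before the endpoint, because the control stops gaining area while treated cells catch up. That depends on scratch width, but is less likely without serum and is easily avoided by using an earlier frame.

The two lines should therefore show about the same vehicle-normalised coverage at 4 μM, with both below vehicle and PC3 perhaps slightly lower, probably within scratch-assay scatter. The comparison should use newly covered area while both vehicle wounds remain open. Confluence at scratching should be recorded, because cell loss could exaggerate the shared reduction even though it is unlikely to separate the lines.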